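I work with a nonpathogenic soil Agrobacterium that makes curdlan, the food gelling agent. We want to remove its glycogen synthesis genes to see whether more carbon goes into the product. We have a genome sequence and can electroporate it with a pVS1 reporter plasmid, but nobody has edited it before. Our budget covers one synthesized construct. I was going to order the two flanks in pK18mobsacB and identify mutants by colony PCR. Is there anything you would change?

I would change the backbone. Your vector must integrate before it disappears, and some Agrobacterium strains yield no integrants however many colonies you test. With only one construct, use pVS1, whose persistence should give recombination far more opportunities.

First plate untransformed cells to check that spectinomycin stops them. Then order a backbone without T-DNA borders, carrying sacB, eforRed, and a second resistance marker. Between your 1 kb flanks, put spectinomycin resistance and sfGFP inside two FRT sites facing the same way. You need the colors because an unrecombined plasmid also makes cells resistant.

Select transformants on 100 µg/mL spectinomycin for three days at 28°C. Give about eight of them separate overnight cultures without antibiotics, since going straight to sucrose can cure the plasmid poorly. Spread these on M9 containing spectinomycin and 10% sucrose, and restreak green colonies that never redden. Verify them with primers beyond both flanks, remove the cassette using an unstable Flp plasmid, cure that plasmid, and sequence. You will be left with one FRT scar.

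Success rates are not established, so let your first plates guide how many more you pour.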